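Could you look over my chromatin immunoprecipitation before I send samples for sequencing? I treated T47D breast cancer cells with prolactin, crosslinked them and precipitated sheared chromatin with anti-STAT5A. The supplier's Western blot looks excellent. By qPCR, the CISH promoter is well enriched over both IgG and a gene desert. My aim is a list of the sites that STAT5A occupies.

First find out whether your beads also collect STAT5B. The paralogs are over 90 percent identical, and selectivity on a blot does not establish selectivity on chromatin. DNA carried down by STAT5B would pass both your negative controls and be credited to STAT5A.

Compare the immunogen region between the paralogs. Then reverse the crosslinks in input, IgG and IP aliquots without protease, and blot duplicate membranes with selective antibodies for each protein. Look for STAT5B even if the input shows none, because the beads can enrich it.

Most importantly, run the identical ChIP in STAT5A-knockout cells. The paralogs form heterodimers, so finding STAT5B in a wild-type precipitate is ambiguous. Compare its abundance in both inputs, as any increase would inflate cross-capture.

If the knockout retains STAT5B but its precipitate loses both STAT5B and CISH enrichment, your signal depends on STAT5A. Sequence that control alongside your samples. If both remain above IgG, call the sites STAT5 sites, with the paralog undetermined. To resolve them, find an antibody that passes the knockout test, or tag each paralog separately at comparable expression.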